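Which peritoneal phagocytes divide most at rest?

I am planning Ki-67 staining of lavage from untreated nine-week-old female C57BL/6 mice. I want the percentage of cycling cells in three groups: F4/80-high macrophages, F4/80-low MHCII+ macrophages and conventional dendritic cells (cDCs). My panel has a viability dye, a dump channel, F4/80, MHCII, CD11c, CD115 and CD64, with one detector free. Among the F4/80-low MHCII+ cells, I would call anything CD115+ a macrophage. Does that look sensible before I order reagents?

Spend the free detector on intracellular RELMα. Your F4/80-low macrophage gate includes CD115+ CD11c+ cells, which are a mixture of monocyte-derived macrophages and probable cDCs, so its Ki-67 percentage would average over both. CD64 won't separate them, and throwing out everything CD11c+ would cost you real macrophages.

Stain the surface markers, fix, permeabilize, and stain RELMα along with Ki-67. Set the RELMα threshold with a fluorescence-minus-one control. Within live, dump-negative F4/80-low MHCII+ cells, score Ki-67 in these groups:

- Macrophages are the CD115+ CD11c− cells plus the RELMα+ double positives, whose replenishment depends strongly on CCR2.
- The cDCs are the CD115− CD11c+ cells.
- Probable cDCs are the RELMα− double positives.

The last group stays separate because monocytes also lack RELMα, so it could include monocyte-derived cells that have yet to express it. Your F4/80-high gate needs no change.

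Then calculate the F4/80-low macrophage Ki-67 percentage with and without that last group. If your populations rank the same both ways, report the ranking as independent of its lineage.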